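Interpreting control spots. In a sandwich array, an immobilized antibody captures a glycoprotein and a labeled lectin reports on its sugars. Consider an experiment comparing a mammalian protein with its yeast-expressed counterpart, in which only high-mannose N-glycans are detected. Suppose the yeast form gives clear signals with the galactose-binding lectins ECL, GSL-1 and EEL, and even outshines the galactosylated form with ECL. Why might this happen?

A lectin's stated specificity does not list everything it can bind. This pattern occurs with SDS-denatured human GGT1 from Pichia pastoris, although laboratories differ in their findings and other proteins, strains or lectin lots may behave differently.

Its cause has not been established. Cross-reaction with high-mannose N-glycans is one possibility. Binding to O-linked sugars or associated yeast material, which N-glycan analysis would miss, is another. The practical consequence is the same either way: a cutoff derived from these spots is too high and can conceal true positives.

Controls should therefore be chosen by measured binding. With each lectin, assay the candidate, a known positive and buffer in triplicate at two or three inputs across the working range. Verify equal capture with an antibody probe. A suitable candidate remains at background while the positive binds.

When the yeast form fails, the first alternative to try is the test protein with the lectin's ligand removed by a glycosidase. Confirm the digestion and repeat the assay. Only if that material passes should its mean plus three standard deviations become the starting cutoff.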